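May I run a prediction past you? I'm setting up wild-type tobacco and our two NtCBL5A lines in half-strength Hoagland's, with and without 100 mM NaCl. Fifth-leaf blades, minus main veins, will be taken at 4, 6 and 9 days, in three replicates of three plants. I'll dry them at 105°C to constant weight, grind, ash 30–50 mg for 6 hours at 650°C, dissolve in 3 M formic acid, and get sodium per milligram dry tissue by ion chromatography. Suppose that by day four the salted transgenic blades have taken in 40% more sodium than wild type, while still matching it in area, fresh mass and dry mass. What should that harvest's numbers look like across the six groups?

Ion chromatography registers the conductivity of sodium eluting from the column, so the result reflects total blade sodium, whether it came from vacuoles, cytosol or cell walls. Potassium, calcium and magnesium elute separately, and ashing removes organic matter. Sodium from vessels and reagents could matter in unsalted samples, but should be small beside that in salted leaves.

Differences in water content could make a dry-weight comparison misrepresent concentration in living tissue. Here, however, both fresh and dry masses match, so water content matches too. Without extra uptake, the salted genotypes would give the same reading.

Ashing at 650°C could volatilize some sodium, lowering absolute values. To erase the difference, though, transgenic samples would need nearly 30% lower recovery than wild type. Similar tissues ashed together, well below the melting point of sodium chloride, are unlikely to differ that much, and the remaining sodium salts dissolve readily in formic acid.

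The day-four harvest should therefore show three low, probably similar values for unsalted wild type and the two unsalted lines, since half-strength Hoagland's contains little sodium. Salted wild type should be many times higher, and both salted transgenic lines should reach about 1.4 times that value. Purely for illustration, if salted wild type gives 10 µg sodium per milligram dry tissue, each salted line should give about 14, with unsalted groups at roughly 1 or less. Sodium present before treatment would pull the ratio only slightly below 1.4.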